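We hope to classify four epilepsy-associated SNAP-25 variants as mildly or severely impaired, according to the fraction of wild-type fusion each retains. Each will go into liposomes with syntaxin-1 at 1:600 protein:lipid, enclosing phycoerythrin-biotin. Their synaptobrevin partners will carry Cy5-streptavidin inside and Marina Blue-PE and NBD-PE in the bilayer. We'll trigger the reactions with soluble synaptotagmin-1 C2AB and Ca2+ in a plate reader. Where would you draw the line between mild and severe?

Test wild type and every variant with the probes in both orientations before choosing a cutoff. Under C2AB and Ca2+, moving the lipid dyes and Cy5-streptavidin to the syntaxin-1–SNAP-25 liposomes, and phycoerythrin-biotin to the synaptobrevin liposomes, reduces both readouts, especially lipid mixing. Your wild-type denominator therefore depends on labeling, and you cannot assume that the effect cancels in a ratio.

For each comparison, use four batches whose size, protein content and probe loading match across orientations. Combine partners at 0.25 mM lipid each in 5 µM external unlabeled streptavidin, and follow lipid and content mixing simultaneously. Interpret lipid amplitudes with FRET standards in both membrane types, spanning your working dye density down to 0.5%. Compare each variant with wild type labeled the same way.

Repeat any mismatch using new liposomes. Where both readouts agree within batch variation and content mixing confirms fusion, one calibrated orientation is enough. Where a gap remains, neither is known to be right, so publish both as relative mixing signals and assign no severity class based on fraction of fusion retained.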